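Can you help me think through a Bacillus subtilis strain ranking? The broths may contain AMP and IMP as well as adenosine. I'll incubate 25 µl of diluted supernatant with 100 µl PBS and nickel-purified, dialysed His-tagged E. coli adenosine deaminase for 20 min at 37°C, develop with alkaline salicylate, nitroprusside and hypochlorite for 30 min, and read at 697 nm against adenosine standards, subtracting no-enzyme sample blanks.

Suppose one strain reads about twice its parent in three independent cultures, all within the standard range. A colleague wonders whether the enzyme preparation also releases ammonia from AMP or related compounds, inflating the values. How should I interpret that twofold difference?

Let's draw what the subtraction leaves us. Ammonium already in the broth appears in both wells and cancels, so we measure ammonia released by adding the enzyme preparation. Our colleague is right that the blank would not remove a side reaction, so we need to ask how large one could be.

We can cross out IMP, because it has no amino group to release. AMP has one, but E. coli adenosine deaminase acts on the nucleoside and discriminates strongly against the charged 5′-phosphate. It does accept deoxyadenosine, but we have no reason to expect that at levels comparable to adenosine in these broths.

What about passengers in the preparation? A phosphatase could turn AMP into adenosine, or cytidine deaminase could act on cytidine. After nickel purification these should be traces, and the phosphate in PBS further inhibits alkaline phosphatase. Now we put numbers on it. If the parent has one unit of adenosine and the strain is really no better, we need a whole extra unit of ammonia in 20 minutes. Even with a tenfold excess of AMP, that requires 10% conversion, whereas a rough, generous 1% would add only 0.1 unit. We would need both a large, strain-specific accumulation and a substantially contaminated enzyme, which is unlikely.

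So we should read the result as about twice as much adenosine in that strain's broth, and rank it above its parent. If we want to reassure our colleague, we can run AMP alone at the highest plausible broth concentration and expect it to match the zero standard, but the ranking needn't wait for that. We can then divide by culture density to see whether the gain reflects more production per cell or more cells, and take the strain forward.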